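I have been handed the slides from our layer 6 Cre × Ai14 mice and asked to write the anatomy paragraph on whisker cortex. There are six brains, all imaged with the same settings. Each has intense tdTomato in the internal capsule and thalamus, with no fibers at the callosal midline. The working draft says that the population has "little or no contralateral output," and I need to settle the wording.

I can only write "no callosal axons were detected, which does not exclude a contralateral projection." The thalamic signal tempts me, but a reporter can reveal packed axons and miss scattered ones completely. All six brains share that weakness, and their bilateral labeling disguises any arriving branches.

To say more, I need a strong Cre-dependent AAV carrying membrane-bound GFP in just one hemisphere, with large injections included. I will wait three to four weeks, verify that green somata are tdTomato-positive and restricted to layer 6 on that side, then examine serial sections of both the callosum and the mirror-image cortex.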